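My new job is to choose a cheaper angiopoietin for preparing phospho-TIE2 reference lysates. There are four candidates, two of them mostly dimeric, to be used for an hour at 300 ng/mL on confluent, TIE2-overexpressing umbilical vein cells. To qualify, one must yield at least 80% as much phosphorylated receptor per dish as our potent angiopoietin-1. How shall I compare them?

A blot comes to mind, though it would blend receptor from all over the cell, and blending makes a confined response look feeble. The dimers might well activate only a few junctional spots. Those would probably vanish against the other TIE2, leaving lanes that resemble vehicle. If I had to declare a ligand inactive, I would need the phosphorylated-to-total ratio in stained junctions.

But could that change my choice? The requirement is bulk yield. A ligand whose effect disappears on lysis fails it, however real its activity at cell contacts.

I'll use the ordinary method, then: immunoprecipitate TIE2 from matched dishes and blot for phosphotyrosine and total receptor, with vehicle and angiopoietin-1 on each gel, in three independent runs. No imaging is needed. Candidates that fall short go into the record as "below 80% of reference".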